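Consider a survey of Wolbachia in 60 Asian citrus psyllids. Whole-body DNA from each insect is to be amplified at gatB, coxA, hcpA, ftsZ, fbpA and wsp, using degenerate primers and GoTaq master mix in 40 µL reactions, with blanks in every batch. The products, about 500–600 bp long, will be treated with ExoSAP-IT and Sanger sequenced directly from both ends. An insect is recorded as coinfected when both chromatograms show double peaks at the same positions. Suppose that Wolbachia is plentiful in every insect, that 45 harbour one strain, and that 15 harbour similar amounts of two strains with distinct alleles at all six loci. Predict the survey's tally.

Your tally depends on both strains surviving from insect to chromatogram, and on nothing else creating a convincing second sequence. Whole-body extraction collects Wolbachia from all tissues, and there is no reason for it to favour one strain appreciably. With plentiful template, neither should be lost through chance sampling into the PCR.

Amplification could favour one allele if the other mismatches a primer. A minor allele becomes hard to see below roughly 15–20% of the product, so an even mixture would need about a fivefold skew. That could happen at one locus, but degenerate primers reduce the risk, and it is unlikely at all six. ExoSAP-IT then removes primers and nucleotides without choosing between alleles, so both reach the sequencing reaction.

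In the other direction, Taq errors could put false variants into a singly infected sample. However, you start from many templates, and errors scatter across positions. Even a first-cycle error would represent a tiny share of the product, far below a visible second peak. Direct sequencing averages over these molecules, while sequencing noise rarely recurs at the same position in both directions. Your blanks cover reagent contamination, and trace carryover would be swamped by the insect's own template.

At the final scoring step, alleles of different lengths, particularly at wsp, could throw the traces out of register. The forward and reverse reads would then be mixed on opposite sides of the indel, complicating your same-position rule. The five housekeeping loci mostly differ by substitutions, though, so they should supply clean, matching double peaks.

I would expect about 45 singly infected and 15 coinfected insects, or 25% coinfection, with all 60 positive for Wolbachia. The coinfected insects should show double peaks at most or all loci, although the traces alone will not establish which alleles belong together in each strain.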